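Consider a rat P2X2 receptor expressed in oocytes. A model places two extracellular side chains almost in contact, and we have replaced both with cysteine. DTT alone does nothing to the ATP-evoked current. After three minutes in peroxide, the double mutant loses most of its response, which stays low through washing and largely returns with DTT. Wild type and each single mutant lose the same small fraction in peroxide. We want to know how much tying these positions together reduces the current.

Compare each single mutant with wild type first, because that decides which calculation you may use. Here all three respond alike, so go ahead and normalize to wild type.

Why did we look? Peroxide can sometimes inhibit a channel through one unpaired cysteine, possibly by oxidizing the thiol beyond the reach of DTT. You would see a single mutant losing more current than wild type and failing to recover. Dividing by wild type would then credit that damage to the link. Neither of our cysteines behaves that way, so there is no reason to change oxidants.

For each cell, divide the ATP-evoked current after peroxide by the current before, and call that R. Average it for each construct. Inhibition attributable to linking is 1 − R_double / R_wildtype. The fuller baseline, R_single1 × R_single2 / R_wildtype, simply equals R_wildtype in our case.

The extra loss requires both cysteines, survives washing and reverses with DTT, just as a link should. Report it as a change in whole-cell current, since we have not measured what fraction of receptors became linked.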